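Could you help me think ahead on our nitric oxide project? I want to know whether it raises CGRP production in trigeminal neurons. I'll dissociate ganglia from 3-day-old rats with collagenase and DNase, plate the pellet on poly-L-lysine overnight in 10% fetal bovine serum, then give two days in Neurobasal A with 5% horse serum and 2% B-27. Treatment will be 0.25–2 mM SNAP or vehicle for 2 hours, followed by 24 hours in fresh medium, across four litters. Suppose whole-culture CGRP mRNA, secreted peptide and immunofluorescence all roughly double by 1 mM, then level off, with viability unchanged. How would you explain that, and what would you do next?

Let's start with which cells make the signal. We're plating the whole pellet in serum without an antimitotic, so satellite glia and Schwann cells may well outnumber neurons. Could they supply the extra CGRP? To double the total, they would have to make as much as the neurons did at baseline. Mature CGRP in these ganglia is overwhelmingly neuronal, so that is unlikely, and our staining will show where it sits. Glia could still relay a signal to neurons, which affects the mechanism but leaves the source unchanged.

Next, could we just be emptying peptide stores? Release alone wouldn't double both the mRNA and the cellular staining, and we discard the treatment medium before collecting. Together with unchanged viability, the three readouts point to greater production.

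Then we have the donor itself. At millimolar doses, SNAP can act through its breakdown products or by transferring its nitroso group to thiols, and vehicle controls for neither. NO remains the likeliest driver, but this deserves a direct check.

So we'd read this as SNAP, most likely through NO, raising CGRP expression and secretion in trigeminal neurons, with the response or NO delivery saturating near 1 mM. Next we'd compare 1 mM fresh SNAP with fully decomposed SNAP, SNAP plus carboxy-PTIO, and an unrelated donor such as DETA-NONOate. We'd co-stain for beta-III tubulin to measure CGRP per neuron, then test the pathway with ODQ and MAP kinase inhibitors. Repeating in neuron-enriched cultures would tell us whether glia act as intermediaries.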